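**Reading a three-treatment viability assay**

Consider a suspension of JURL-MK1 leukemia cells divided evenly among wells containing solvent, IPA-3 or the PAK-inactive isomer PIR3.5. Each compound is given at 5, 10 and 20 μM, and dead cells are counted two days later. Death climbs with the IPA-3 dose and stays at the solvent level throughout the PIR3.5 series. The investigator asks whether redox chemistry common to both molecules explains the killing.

Read this assay at face value. An isomer control misleads when it is itself toxic to the chosen line, as PIR3.5 can be to HL-60. These cells tolerate it under the actual assay conditions, so that concern does not apply.

Plot all three treatments and, at each dose, calculate IPA-3 death minus PIR3.5 death. The excess argues against shared redox toxicity. The stronger claim that PAK inhibition causes the death requires, as always, reproducing it through comparable, independent suppression of PAK.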